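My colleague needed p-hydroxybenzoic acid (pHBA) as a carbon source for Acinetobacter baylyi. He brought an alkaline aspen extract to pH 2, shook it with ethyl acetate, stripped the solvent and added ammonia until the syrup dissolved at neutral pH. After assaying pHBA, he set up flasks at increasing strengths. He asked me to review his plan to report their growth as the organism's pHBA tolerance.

That report could blame pHBA for inhibition caused by the preparation. Other extracted acids also consume ammonia, potentially leaving around four ammonium ions per pHBA. He should divide the moles of ammonia added by the moles of pHBA present. If the ratio is well above one, he should extract fresh liquor near pH 5.5, back-extract into plain water, concentrate and neutralize, then recheck the ratio and recovery. Organic impurities may inhibit too, and cation limits vary between species, so he also needs pure pHBA controls with and without matching ammonium.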